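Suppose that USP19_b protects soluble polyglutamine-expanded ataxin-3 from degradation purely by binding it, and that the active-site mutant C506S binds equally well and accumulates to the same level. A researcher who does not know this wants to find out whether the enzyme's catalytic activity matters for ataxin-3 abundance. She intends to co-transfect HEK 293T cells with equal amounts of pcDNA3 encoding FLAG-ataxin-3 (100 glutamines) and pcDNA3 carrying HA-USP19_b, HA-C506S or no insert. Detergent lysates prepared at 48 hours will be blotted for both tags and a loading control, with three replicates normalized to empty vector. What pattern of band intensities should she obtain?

Blotting a detergent lysate works best for soluble proteins, because it assumes that what is extracted and enters the gel represents what was in the cell. I need to ask whether ataxin-3 with 100 glutamines meets that assumption. It can aggregate, and aggregates may be lost in the pellet or stick in the well. If the protected protein went there, real stabilization could look like no change.

To erase the effect, though, nearly all the extra protein would have to become insoluble. Full-length expanded ataxin-3 aggregates much less readily than its polyglutamine-containing fragments, and I would expect a substantial soluble pool after 48 hours in 293T cells. That is also the pool being protected. Some aggregation could shrink the increase, but it should do so equally for two proteins that bind equally well. Blotting the pellet would show how much is missed.

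I also wonder whether making a large second protein reduces ataxin-3 synthesis relative to empty vector. The DNA amount and promoter are matched, so the remaining burden is probably modest, and it is the same for wild type and mutant.

She should therefore see FLAG-ataxin-3 at 1 with empty vector by definition, and stronger bands of about equal intensity with USP19_b and C506S. The fold increase cannot be predicted from these facts. The two HA bands should match, with none in the empty-vector lane, and the loading control should be even. She would correctly conclude that catalytic activity is not needed for the increase.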